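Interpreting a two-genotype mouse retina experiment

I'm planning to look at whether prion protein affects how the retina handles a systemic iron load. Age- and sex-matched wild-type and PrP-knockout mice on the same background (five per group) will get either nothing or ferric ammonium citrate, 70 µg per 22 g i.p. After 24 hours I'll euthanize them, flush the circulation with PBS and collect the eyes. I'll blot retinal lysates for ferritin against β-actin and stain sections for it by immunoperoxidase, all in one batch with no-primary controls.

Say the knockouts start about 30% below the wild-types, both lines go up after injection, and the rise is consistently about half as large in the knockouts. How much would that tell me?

Ferritin reports iron indirectly, and inflammation also raises it. Because the controls receive nothing, the needle, citrate and any endotoxin are all counted as part of the iron effect. To explain the result, however, these would have to provoke a substantial retinal response that also differed by genotype. That is unlikely after one small, clean injection. The dose supplies roughly 12–15 µg of iron, enough to exceed spare transferrin capacity briefly, so iron-driven ferritin translation is the likelier cause.

Blood could contribute ferritin and peroxidase activity, but the PBS flush removes most of it. Residual peroxidase and brown melanin would appear in the no-primary sections, and neither would explain a matching ferritin band on the blot.

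The result would therefore be reasonable evidence that PrP supports both resting retinal ferritin and its rise after an iron load, most plausibly through greater iron accumulation. The lower baseline alone would not explain it: if wild-types rose from 100 to 200, knockouts would rise from 70 to 120, which is only 1.7-fold against 2-fold. The remaining response shows that PrP is not essential. With a whole-body knockout, the experiment would not distinguish altered retinal transport or retention from altered systemic delivery.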